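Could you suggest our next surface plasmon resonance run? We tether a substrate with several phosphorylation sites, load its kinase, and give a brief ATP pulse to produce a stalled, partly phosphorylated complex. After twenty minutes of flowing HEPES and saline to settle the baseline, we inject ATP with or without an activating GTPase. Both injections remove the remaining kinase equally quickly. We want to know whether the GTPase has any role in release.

Your baseline period is a long wash that may strip ADP from the kinase. ATP would then bypass the slow nucleotide exchange your GTPase might control. Before injecting, flow 10 µM ADP with 10 mM MgCl₂, extending the exposure until ATP-only release stops falling. With no nucleotide-free gap, inject 100 µM ATP, GTPase, both, or neither, keeping ADP and Mg²⁺ present. Titrate the ADP-to-ATP ratio, then hold it constant, because they compete. Slow release with ATP that speeds up with GTPase supports regulation, although proving faster exchange requires measuring ADP departure itself.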